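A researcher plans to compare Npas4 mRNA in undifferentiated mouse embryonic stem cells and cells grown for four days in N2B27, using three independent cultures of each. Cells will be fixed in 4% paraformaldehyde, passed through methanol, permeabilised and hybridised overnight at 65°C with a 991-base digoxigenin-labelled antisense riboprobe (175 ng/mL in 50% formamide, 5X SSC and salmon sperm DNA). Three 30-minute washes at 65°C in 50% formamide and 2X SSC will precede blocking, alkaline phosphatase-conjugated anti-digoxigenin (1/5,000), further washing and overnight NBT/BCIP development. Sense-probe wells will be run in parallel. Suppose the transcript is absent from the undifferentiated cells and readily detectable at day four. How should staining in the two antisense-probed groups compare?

A 991-base probe weighs roughly 330 kDa, so 175 ng/mL is about 0.5 nM, or 3 × 10¹¹ molecules per mL. A well of roughly 100,000 cells with tens to hundreds of transcripts each holds only 10⁶ to 10⁷ targets, so probe will not run out. A long RNA duplex should melt at roughly 80–90°C in the wash buffer. Washing at 65°C will therefore preserve true hybrids while removing short or poorly matched ones.

The more serious competitor is endogenous alkaline phosphatase. Undifferentiated embryonic stem cells are rich in it, it survives brief paraformaldehyde fixation, and it converts NBT/BCIP just as the antibody conjugate does. With overnight development and no levamisole listed, even a small surviving fraction could darken the cells that lack the transcript. However, the predominant enzyme in mouse stem cells is the heat-labile, tissue-nonspecific form, which loses activity within minutes at 65°C. Here it faces roughly 16 hours at that temperature in 50% formamide, plus 90 minutes of hot washes, amounting to many tens of half-lives. The conjugate is added afterwards and escapes this treatment. Meaningful residual activity is therefore unlikely, and would show in the undifferentiated sense-probe wells.

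The day-four antisense wells should show clear blue-purple cytoplasmic staining in the expressing cells, while the undifferentiated antisense wells should be blank or faint, like the sense controls. Overnight development may saturate the strongest cells, so the comparison shows presence against absence and will not give a fold change.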